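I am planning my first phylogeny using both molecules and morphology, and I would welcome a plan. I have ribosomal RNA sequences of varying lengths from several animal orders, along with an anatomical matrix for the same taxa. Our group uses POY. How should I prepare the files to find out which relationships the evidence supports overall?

Most people would split the genes at conserved motifs and submit every piece unaligned. Unfortunately, POY can then rearrange nucleotide correspondences to favor your anatomical tree, disguising real disagreement even when all changes cost the same.

Start instead from secondary-structure models. Lock the columns that are clearly homologous across all taxa using the prealigned option, treating gaps as a fifth state. Submit only the ambiguous regions unaligned, one fragment apiece, and separate non-homologous helices so their bases cannot be matched. Then run the combined search with equal costs and anatomy weighted one.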